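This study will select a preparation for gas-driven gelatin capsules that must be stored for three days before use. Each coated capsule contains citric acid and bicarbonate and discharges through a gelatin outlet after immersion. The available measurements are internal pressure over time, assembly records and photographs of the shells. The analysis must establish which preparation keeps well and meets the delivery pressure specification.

Absolute burst pressure will be the primary outcome. Ranking by percentage retained would favor capsules that are equally weak before and after storage. Dried acid poses this risk because losing its water slows gas generation, apparently leaving the wet outlet longer to degrade. The penalty can exceed half the pressure before storage even begins.

1. We will fix the minimum pressure and any timing tolerance in advance.

2. The default preparation will use undried monohydrate, with 1.2 parts bicarbonate per part acid by mass and about 420 mg per size 000 shell. Mixing, filling, sealing with UV-curing glue and foil pouching will take place at 15–19% relative humidity. Heat-sealed pouches will stay at room temperature without desiccant, to avoid embrittlement.

3. For each preparation, we will test at least five fresh and five stored capsules, recording assembly humidity, lag, subsequent slope, burst time, burst pressure and failure site.

4. We will first compare fresh capsules across preparations to expose the cost of each stabilizing measure, and only then assess storage losses. Plots of burst pressure against burst time will show whether later means weaker.

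5. Clumps and wall holes will be read as signs of premature reaction. A prolonged lag with sound walls will suggest insufficient water.

6. We will accept the default if pressure suffices and its slower firing after storage is tolerable.

7. If timing must hold steady, we will retain humidity control and vacuum-dry the acid for three nights at 55 °C. More water-permeable polyurethane will replace the lacquer beside the charge. Body and outlet will receive three dips of 7% enteric polymer in ethanol, using a grade soluble above pH 5.5. These capsules will pressurize for 30 minutes in simulated gastric fluid before entering intestinal fluid, since an hour risks rupture.

These settings have only small-scale support, in UV-crosslinked shells with 0.5 mm outlets. We will not extrapolate to two weeks of storage or assume that delay weakens protected outlets.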